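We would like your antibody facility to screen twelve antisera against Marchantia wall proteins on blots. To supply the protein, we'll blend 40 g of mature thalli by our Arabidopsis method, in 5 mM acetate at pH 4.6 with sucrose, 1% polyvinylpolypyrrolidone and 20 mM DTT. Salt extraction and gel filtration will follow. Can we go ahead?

Your recipe comes from a forgiving tissue, so its protection against oxidation may never have been put to the test. An additive that is mostly dormant at the working pH can seem adequate until another material starts producing compounds that react with proteins.

Mature Marchantia is such a material. Its extracts can turn deep brown in spite of DTT, probably because wall phenolics meet abundant oxidases while acidity holds the DTT back. Proteins may then be modified or poorly extracted, and we could reject good antisera for lack of a clear band. Your gel filtration step will not take the dark products out.

Please make one change first. Keep the DTT and polyvinylpolypyrrolidone, and add 10 mM TCEP, which still reduces at low pH, just before the thalli go in. Its hydrochloride acidifies the buffer, so readjust to 4.6. Expect a light brown extract, and send it once a stained gel shows distinct bands.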